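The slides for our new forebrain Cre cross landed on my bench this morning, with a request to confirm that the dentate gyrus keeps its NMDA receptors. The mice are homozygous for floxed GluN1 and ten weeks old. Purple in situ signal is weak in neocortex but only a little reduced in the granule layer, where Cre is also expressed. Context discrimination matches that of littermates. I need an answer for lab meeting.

I cannot confirm it yet. Nonlinear staining and normal behavior might hide loss in half these cells, though evidence for that size is limited. I need to score neurons individually in several mice, expecting floxed controls to be essentially all positive. I will record spontaneous currents near −77 mV, magnesium-free, with 15 µM glycine and GABA blockers. Slow events surviving 20 µM NBQX but abolished by 50 µM D-AP5 mark positives. Solely fast, NBQX-sensitive events mark negatives. Until I have the negative fraction, my answer is that substantial mosaic deletion remains possible.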